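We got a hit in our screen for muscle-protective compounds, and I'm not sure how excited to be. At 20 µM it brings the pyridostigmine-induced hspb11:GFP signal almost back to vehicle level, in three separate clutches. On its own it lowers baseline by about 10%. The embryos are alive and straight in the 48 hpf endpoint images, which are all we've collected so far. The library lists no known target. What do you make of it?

The effect sounds real, but my first suspicion is that the compound stops the embryos moving. Pyridostigmine induces hspb11 through muscle overactivity, so an anesthetic or neuromuscular blocker could give you this result, and paralyzed embryos can look perfectly healthy in still images. The small baseline drop argues somewhat against general reporter suppression, though existing GFP is stable enough to hide that.

I'd work through it in this order:

1. Check movement. Compare vehicle, compound, pyridostigmine and the combination on your usual schedule, with about 20 embryos each. Add pyridostigmine plus tricaine at about 160 mg/L as a benchmark for immobilization. Dechorionate and film touch responses at 48 hpf, before any imaging anesthetic. Weak or absent escapes with the compound alone point to sedation or paralysis.
2. Run a dose series from about 1 to 40 µM, scoring both movement and GFP. You want a range where the signal falls but swimming survives. If they fall together, reduced activity is the likely explanation.
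3. Check whether it just counteracts the drug. An Ellman assay can indicate whether acetylcholinesterase is still inhibited. Rescue against donepezil, or in ache mutants, would argue against interference with pyridostigmine uptake.
4. Exclude a reporter artifact by measuring endogenous hspb11 by qPCR. If GFP falls but the transcript stays high, suspect an effect on the transgene, translation or fluorescence.
5. Look at the muscle itself with birefringence or phalloidin at 48 to 72 hpf, using a challenge that causes visible damage. Paralysis also preserves fibers, so read this alongside movement.

If the embryos swim normally and have better muscle despite continued enzyme inhibition, get excited and confirm with freshly sourced powder. If they are immobile, try a washout and lower doses before shelving it. Either way, add a touch test to the screen, since it takes seconds per well and catches this kind of hit early.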